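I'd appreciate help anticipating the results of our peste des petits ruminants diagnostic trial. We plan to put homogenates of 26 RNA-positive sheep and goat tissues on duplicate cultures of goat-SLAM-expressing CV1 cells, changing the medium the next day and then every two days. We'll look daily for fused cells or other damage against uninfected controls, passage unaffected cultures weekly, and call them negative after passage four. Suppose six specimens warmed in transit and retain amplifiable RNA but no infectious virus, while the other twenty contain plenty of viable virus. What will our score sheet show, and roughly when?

Let's follow a viable specimen onto the monolayer. The virus enters through goat SLAM, its natural receptor, and infected cells then display viral haemagglutinin and fusion protein. Their neighbours also carry SLAM, so they fuse into conspicuous syncytia.

Could we miss a culture that produces virus without changing appearance? That is credible in ordinary CV1 or Vero cells, which lack an efficient receptor for field strains. Here, entry and cell fusion use the same machinery, and an abundant inoculum would have to stay invisible through four passages in both duplicates. That is unlikely.

We might also see toxicity from the homogenates, including the warmed ones. However, it should fade after the medium change and would not produce spreading syncytia. Residual RNA cannot start an infection, since this negative-strand genome is not infectious by itself.

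We should therefore score twenty specimens positive in both duplicates, most at roughly one to three days, with stragglers within the first week or occasionally after one passage. The six warmed specimens should resemble the uninfected controls throughout and be called isolation-negative after passage four, at roughly four to five weeks, despite their positive RNA tests.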